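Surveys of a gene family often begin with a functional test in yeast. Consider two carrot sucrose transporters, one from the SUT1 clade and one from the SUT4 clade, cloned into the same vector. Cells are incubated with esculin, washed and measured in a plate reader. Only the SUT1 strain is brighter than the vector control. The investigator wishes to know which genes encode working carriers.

The customary assay offers every protein 1 mM esculin, which can leave a functional low-affinity carrier indistinguishable from background. Retest at pH 5 with 1, 2, 4 and 8 mM dissolved esculin, including vector controls throughout. The highest level is a working choice for potato SUT4, but findings differ among laboratories, so confirm reproducible separation locally. Establish specificity with 20 mM sucrose, which should inhibit partially and more strongly than glucose or sorbitol. A persistent negative calls for a radiolabelled sucrose assay.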